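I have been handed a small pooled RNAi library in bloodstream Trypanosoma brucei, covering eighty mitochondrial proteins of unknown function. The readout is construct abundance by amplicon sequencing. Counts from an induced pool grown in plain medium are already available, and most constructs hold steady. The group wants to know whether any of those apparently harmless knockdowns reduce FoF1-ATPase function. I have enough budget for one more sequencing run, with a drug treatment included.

Cells can lose most of this enzyme and keep growing, so steady counts tell me little. Oligomycin tempts me, but it barely separates depleted cells from normal ones. Restricting ATP import with carboxyatractyloside should separate them much better.

Pooled use is an extrapolation, so I will pilot both drugs on an OSCP knockdown and pick a dose that suppresses induced cells while sparing uninduced ones. Then I will seek constructs depleted by drug only after induction. Carrier defects could also score, so hits need native gels and carrier blots.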